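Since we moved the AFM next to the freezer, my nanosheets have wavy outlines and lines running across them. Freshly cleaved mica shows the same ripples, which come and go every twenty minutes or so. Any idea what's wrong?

It's almost certainly vibration from the freezer's compressor. Ripples on bare mica clear your nanosheets of blame, and the twenty-minute pattern fits a compressor cycling on and off. Sideways shaking makes the outlines wavy, while vertical shaking draws the lines.

To confirm it, scan mica and note when the compressor starts and stops. Setting the scan size to zero makes the change in height noise easier to see. If the freezer's owner agrees, switch it off for a few minutes while the ripples are present, keeping the door shut and setting a timer to restart it. The ripples should stop with it.

The best fix is to move the freezer or the AFM, ideally to separate rooms, with the AFM on a solid floor near a structural wall. Failing that, put anti-vibration pads under the freezer, make sure it touches neither the bench nor the wall, and use an active isolation platform or air table. A heavy slab hung on bungee cords is a good cheap alternative for a small AFM. Check first that the move didn't leave your existing isolation locked, deflated or bypassed by a taut cable, since that's easy to miss.

If isolation doesn't help, the freezer may be reaching you through sound or the mains. An acoustic hood deals with noise and fan draughts. Electrical pickup tends to sit at 50 or 60 Hz or a multiple, and often remains in the deflection signal with the tip well withdrawn. For that, put the AFM on a separate circuit, with all its components sharing one outlet strip. Frequency alone won't settle it, because compressors also vibrate close to mains frequency.

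In the meantime, scan during the quiet part of the cycle. I'd retake any affected images you need for measurements, as filtering can distort edges and step heights.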